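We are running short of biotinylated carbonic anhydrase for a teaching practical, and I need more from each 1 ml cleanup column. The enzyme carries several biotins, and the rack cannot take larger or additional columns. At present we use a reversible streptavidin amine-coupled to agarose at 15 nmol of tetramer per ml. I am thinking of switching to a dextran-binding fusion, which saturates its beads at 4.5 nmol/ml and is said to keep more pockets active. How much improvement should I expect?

Expect to lose about half your capacity, so keep the agarose. With a fixed bed, compare ligand density multiplied by targets bound per ligand. Allow roughly 1.0 enzyme per amine-coupled tetramer and 1.5 per oriented one. Agarose then binds 15 × 1.0 = 15 nmol/ml, whereas the fusion binds 4.5 × 1.5, or about 7. Better orientation cannot compensate for having under a third as much ligand. Those ratios are uncertain for your enzyme, so check by overloading each resin for 30 minutes and subtracting flow-through and washes from the input.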